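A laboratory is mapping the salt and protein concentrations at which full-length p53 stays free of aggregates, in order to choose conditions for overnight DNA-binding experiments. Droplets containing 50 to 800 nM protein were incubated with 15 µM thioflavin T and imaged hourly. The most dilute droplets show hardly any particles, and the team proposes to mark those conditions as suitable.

Question 1. Do the nearly empty fields justify that decision?

No. Thioflavin T can suppress p53 aggregation at only 10 µM, so aggregates might still form in the dye-free binding experiments.

Question 2. How should the map be remade?

Use the least dye that reveals particles live, starting at 1 µM. A molar excess is unnecessary.

Question 3. How is that choice verified?

At the lowest protein concentration that aggregates, run 0, 0.5, 1, 5 and 10 µM dye. Match final dye levels before imaging, then require counts, areas and intensities to agree with the zero-dye reaction.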